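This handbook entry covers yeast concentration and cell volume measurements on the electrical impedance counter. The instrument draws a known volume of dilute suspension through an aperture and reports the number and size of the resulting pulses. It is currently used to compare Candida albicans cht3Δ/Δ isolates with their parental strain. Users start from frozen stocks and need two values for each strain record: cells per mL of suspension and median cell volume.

Grow these strains on Winge agar before measuring them. In YPD broth at 30°C or 37°C, the mutant's daughters remain joined to their mothers. Each group produces one pulse reflecting its combined volume, so the instrument reports too few cells and makes them seem too large. Neither prolonged culture nor sonication is a dependable remedy.

1. Streak every strain, including the parent, on 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). The separation defect is conditional and is not expected on this poor medium. Identical treatment also matters because nutrition affects cell size.
2. Incubate for 24 hours at 30°C, restreak on fresh Winge agar, and incubate for 14 hours at 30°C. Keep to these conditions, since it is unknown whether low nutrients, surface growth or both permit separation.
3. Harvest from the plate into PBS, wash, and resuspend in PBS. A broth passage may restore clustering, and liquid Winge is also a filament-inducing medium.
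4. View a few hundred particles per strain and compute m = cell bodies ÷ particles. Particle counts understate cell numbers about m-fold. Accept preparations consisting mostly of single cells and budding pairs, with similar m in mutant and parent. This step is mandatory because the method rests on limited, qualitative evidence.
5. View a YPD broth culture of the mutant as well. It serves as the positive control for clustering and is the proper material for documenting the defect.
6. Dilute accepted samples in filtered electrolyte, run a blank, and measure all strains with the same settings. Do not trim away a large-volume tail to rescue a clustered sample, because the remainder may be unrepresentative. Count and size such cells by microscopy instead.
7. Enter the medium and growth phase in the record, because volumes measured after plate growth need not apply to broth.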